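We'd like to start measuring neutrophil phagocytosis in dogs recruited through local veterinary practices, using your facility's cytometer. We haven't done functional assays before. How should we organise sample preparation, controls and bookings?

I'd start with a whole blood assay using pHrodo E. coli particles, which needs no cell isolation and mainly reports ingested material. Pilot it on three to five healthy dogs, once ethical approval and owner consent are in place.

1. Ask one nearby practice for 1–2 ml of lithium heparin blood, since EDTA inhibits phagocytosis. Have them record collection time and medication, and send it at room temperature.
2. Aim to start within four hours. In the pilot, test the same blood at two, four and 24 hours to see what delay you can accept.
3. Incubate 100 microlitres with the kit's recommended particle dose for 15–30 minutes at 37°C, in duplicate. Stop on ice, lyse, wash and read promptly without fixing.
4. Include a no-particle tube and a particle tube kept on ice for every dog, plus a healthy reference dog periodically.
5. Gate neutrophils on scatter, collect 10,000 and report percentage positive and median fluorescence. Keep one particle lot and fixed settings, checked with beads.
6. Book an assisted two-hour session first, then regular afternoon slots after morning collections. An hour should cover four to six dogs.

If samples can only arrive late, FITC-labelled bacteria let you fix and read the next day, though you must control for surface binding. Send practices prelabelled tubes and a firm cutoff time.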